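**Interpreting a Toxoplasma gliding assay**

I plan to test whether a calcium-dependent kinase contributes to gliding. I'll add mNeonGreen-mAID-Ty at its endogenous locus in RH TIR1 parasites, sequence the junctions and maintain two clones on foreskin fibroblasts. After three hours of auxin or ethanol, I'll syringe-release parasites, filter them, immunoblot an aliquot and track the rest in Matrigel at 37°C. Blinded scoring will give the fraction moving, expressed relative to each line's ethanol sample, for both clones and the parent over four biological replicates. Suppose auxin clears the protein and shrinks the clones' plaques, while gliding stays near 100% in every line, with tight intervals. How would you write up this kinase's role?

We can start with the parasite before it ever sees auxin. It has lived for many generations with a bulky tag on its only copy of this kinase. That tag could disturb localization or activity, and the degron could cause some degradation without auxin. If gliding is already impaired, removing the remaining protein may change little. As an invented example, the parent might have 60% moving under both treatments and the clones 15% under both. Dividing by each line's ethanol value turns all of those into 100%.

Do the controls exclude this? Junction sequencing confirms the edit, but not protein function, and both clones share the same tag. The parent tests auxin's side effects, but normalization erases its baseline advantage. Smaller plaques show that the tagged kinase still does something useful, although plaques combine replication, egress and invasion over days. It could retain one function while having lost another.

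Now we follow the parasite out of its host cell. If auxin is absent from the Matrigel, new kinase could accumulate after the blot sample is taken. Substantial recovery probably takes hours, though, so this is unlikely to explain a promptly recorded assay. Syringe release bypasses natural egress and exposes parasites to conditions that trigger motility. That is appropriate for testing gliding, but leaves an egress defect possible. Likewise, a parasite that moves slowly or briefly still counts as moving.

Before writing, I would make one change and compare the unnormalized fractions moving in ethanol-treated clones and parent. If they match and movement is robust, I would be fairly confident writing that the kinase supports the lytic cycle, while acute depletion does not detectably reduce the fraction gliding in Matrigel. If the clones start lower, the tag may be masking a contribution, and the gliding role remains unresolved. The normalized values alone risk a false claim of dispensability.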